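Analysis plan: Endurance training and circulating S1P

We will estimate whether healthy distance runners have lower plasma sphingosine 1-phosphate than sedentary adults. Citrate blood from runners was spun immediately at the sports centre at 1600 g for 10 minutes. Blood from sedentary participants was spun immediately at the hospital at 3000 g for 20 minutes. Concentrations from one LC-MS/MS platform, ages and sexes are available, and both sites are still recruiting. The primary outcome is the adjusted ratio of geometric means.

Before comparing groups, we will measure the effect of preparation by splitting fresh blood from additional donors between the two sites' procedures and counting residual platelets in each portion. Ordinary regression cannot separate training from centrifugation, because each group had its own protocol.

If counts confirm platelet removal, we expect the hospital procedure to read somewhat higher. Long, hard spins can add a little S1P, possibly from tightly packed erythrocytes, which would make training appear to lower it. If the sports centre leaves platelet-rich plasma, the bias could reverse. Platelet clearance varies unpredictably by site, and evidence for the rise is inconsistent across laboratories, so our pairs will decide the correction.

We will calculate F = exp(mean(ln(sports centre/hospital))) with a 95% confidence interval. After aligning citrate dilution corrections, we will multiply sedentary participants' values by F and regress ln(S1P) on group, age and sex. Exponentiating the group coefficient gives the primary outcome. Bootstrapping both the donor pairs and the participants will carry uncertainty in F into the final interval.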